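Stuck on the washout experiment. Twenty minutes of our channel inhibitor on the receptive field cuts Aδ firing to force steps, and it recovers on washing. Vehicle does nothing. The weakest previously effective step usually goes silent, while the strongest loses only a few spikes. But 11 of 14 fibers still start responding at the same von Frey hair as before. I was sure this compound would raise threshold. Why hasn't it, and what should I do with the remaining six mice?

It may well have raised threshold, since your weakest effective step goes silent. Neighboring von Frey hairs often differ about twofold in force, and each threshold gets rounded up to the next hair, so even a 50% rise can hide between them. Hairs also load the skin differently from your probe, so the two thresholds needn't agree and shouldn't be pooled. With recovery on washing and a clean vehicle control, your experiment is working.

I'd first plot spikes against force for the existing 14 fibers. A rightward shift with a similar slope suggests a higher threshold, while a shallower slope suggests lower gain. Your pattern sounds like the former.

Then use the six mice to measure threshold directly:

- Keep the concentration and 20 minute exposure, and leave the probe in place through baseline, drug and washout.
- Apply three identical, feedback-controlled force ramps per condition, about a minute apart, and take the median force at the first spike. Pilot 0 to 100 mN over 10 seconds, slower if fibers fire immediately. Score silent ramps as above the maximum. If fibers respond poorly to ramps at baseline, use steps 10 to 20% apart around threshold.
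- Keep one weak and one strong step to link the datasets.
- Aim for two or three fibers per mouse on unexposed skin, interleave blinded vehicle runs, and analyze paired log thresholds, accounting for mouse.

If threshold still holds, report reversible suppression of firing that is strongest at low forces, with a confidence interval on the threshold change. Call threshold preserved only if that interval excludes a meaningful shift.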